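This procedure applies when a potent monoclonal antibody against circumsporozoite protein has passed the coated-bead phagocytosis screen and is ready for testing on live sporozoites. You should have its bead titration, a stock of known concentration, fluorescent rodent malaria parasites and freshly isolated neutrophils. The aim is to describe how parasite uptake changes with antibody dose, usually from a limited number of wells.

1. Set the highest dose near the concentration where the bead signal vanishes, often around 100 ng/mL. This choice matters most, because sporozoites can be readily engulfed at doses more than tenfold below that point. Reusing the bead range probably overshoots and can introduce direct killing.
2. Dilute across three to four logs, for example 125, 25, 5, 1, 0.2 and 0.04 ng/mL, so that low ng/mL doses occupy the middle. Include a zero to define background.
3. Hold volume, parasite number and tissue source constant. Antibody can be depleted at these levels, and midgut parasites may be ingested more readily than salivary gland parasites.
4. Opsonize about 10,000 sporozoites for 25 minutes at 37°C. Add as many neutrophils, centrifuge to bring them into contact, and incubate for 25 minutes more.
5. Use spare parasites to confirm coating with anti-human IgG and survival at the highest dose, since damage confounds uptake.
6. Treat the first plate as range finding, because the series rests on little evidence and may not suit sera or weak antibodies. Shift toward the slope, then narrow the spacing.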